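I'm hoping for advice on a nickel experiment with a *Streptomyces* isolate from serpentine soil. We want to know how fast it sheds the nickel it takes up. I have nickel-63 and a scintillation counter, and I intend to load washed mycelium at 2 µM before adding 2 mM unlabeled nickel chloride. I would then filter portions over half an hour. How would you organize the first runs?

A radioactivity count reveals only the labeled metal, while the cells experience everything you add. Your 2 mM chase is therefore a substantial nickel treatment, and you can't assume it gives the fastest release. With zinc, a stronger chase slows label loss in zinc-replete *Cupriavidus metallidurans* that lacks its resistance plasmids. In buffer, its initial net rate at 1 mM is only about three-fifths of that at 0.1 mM. It isn't established that this carries over to nickel or *Streptomyces*, so spend your first runs comparing two doses.

Load one well-mixed batch at 2 µM, take a starting sample, and divide the rest. Bring one flask to 2 mM unlabeled nickel and the other to 0.2 mM, which still outnumbers the tracer a hundred to one. Filter both on the same schedule and express each count as a share of the starting count. Repeat with new batches to see whether any gap persists.

Call the resulting slope a net rate at its particular nickel dose. Should the 2 mM flask consistently hold more label, try 0.2 mM first as your working chase.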